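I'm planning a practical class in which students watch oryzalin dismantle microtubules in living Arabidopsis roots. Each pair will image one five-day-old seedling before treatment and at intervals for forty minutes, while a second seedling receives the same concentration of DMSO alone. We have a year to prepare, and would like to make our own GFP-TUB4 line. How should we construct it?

Solvent effects are the first thing most people would query, and your matched DMSO seedling covers those. I would think more about the starting picture, because you are demonstrating a shift from assembled to soluble protein. A tagged subunit that never entered the polymer looks much like one that a drug has released, and how well it enters can depend on the tissue. If your fusion is already dispersed in untreated roots, students will see a green blur throughout. They could conclude that oryzalin does nothing, even as it destroys the unlabelled microtubules.

Ordinary GFP-TUB4 would put you in that position. Expressed from its own promoter, it shows filaments in the shoot but sits in the cytosol of root cells. Use TUB4 with threonine 166 changed to alanine, which labels root microtubules well and has no reported growth penalty under that promoter. The kinase NEK6 phosphorylates this residue in vitro, so avoiding phosphorylation is probably why it works.

Clone the full-length T166A cDNA with GFP at its N-terminus, downstream of roughly 1.5 kb of TUB4 promoter. From about ten independent lines, choose one with straight, normally elongating roots and clear filaments before treatment. Normal microtubule dynamics have not been established for this variant, so rehearse the dose and timing on your chosen T166A line before writing the handout.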